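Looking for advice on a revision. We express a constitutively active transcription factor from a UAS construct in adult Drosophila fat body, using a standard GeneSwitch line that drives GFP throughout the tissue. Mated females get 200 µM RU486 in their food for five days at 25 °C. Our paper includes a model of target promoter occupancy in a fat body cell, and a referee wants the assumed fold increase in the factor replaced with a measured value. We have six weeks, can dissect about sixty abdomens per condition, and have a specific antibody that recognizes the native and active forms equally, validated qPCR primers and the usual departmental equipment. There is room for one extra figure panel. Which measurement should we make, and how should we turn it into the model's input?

My first thought is a quantitative western, induced against uninduced. It beats qPCR, since transcript abundance need not track protein, and equal antibody recognition makes the two forms comparable. But a lysate ratio represents what a promoter sees only if the sampled cells are alike and the same fraction of the protein reaches the nucleus in both conditions.

Abdomens include muscle, epidermis and oenocytes, whose native factor could dilute the increase. Cleaner dissection would help with that. It wouldn't help with localization, though. If the native factor is partly cytoplasmic and the active form is nuclear, the total increase could badly understate the nuclear one.

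Are the cells alike? GFP throughout the tissue argues against large silent patches, but a stable reporter being visible everywhere doesn't establish equal levels of this factor, particularly with a drug delivered by feeding. I can't claim that expression is uneven, but occupancy saturates, so if it is, occupancy at the mean concentration could misrepresent the cells. Measuring individual nuclei covers both risks. Polyploidy would distort summed nuclear signal, but mean intensity approximates concentration, which is what binding depends on.

Immunofluorescence is feasible in six weeks with sixty abdomens per condition. Its weak point is the denominator, because native staining may be close to background. GeneSwitch can also leak, so uninduced flies may not represent the native level.

I would therefore measure nuclear immunofluorescence by confocal in about fifteen females per condition, induced and vehicle-fed, sampling perhaps thirty DAPI-selected fat body nuclei each at identical, unsaturated settings. In the first week I'd establish nonspecific staining in fixed tissue, ideally with a knockdown, and I'd include driver-only flies on RU486 as the native baseline. Each background-subtracted nuclear intensity, divided by that baseline mean, becomes a fold increase multiplying the model's native nuclear concentration, with the excess treated as approximately the active form. I'd calculate occupancy for each nucleus before averaging and bootstrap by fly. The panel would show the nuclear fold distribution, with its median as the referee's number. I'm confident this is the right quantity, and moderately confident that the antibody will stain well enough to deliver it.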